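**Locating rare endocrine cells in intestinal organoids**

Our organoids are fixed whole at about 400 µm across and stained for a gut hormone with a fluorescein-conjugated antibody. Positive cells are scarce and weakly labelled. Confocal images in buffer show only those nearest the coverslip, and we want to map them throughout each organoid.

1. Choose a low-iohexol medium, as this matters most. Iohexol dims fluorescein and other xanthenes in a concentration-dependent way, so ordinary RIMS, at 80-88%, can hide weak cells. OPTIClear uses 32%, which lessens the loss without abolishing it.
2. Dissolve 2.0 g N-methylglucamine, 2.05 mL 2,2'-thiodiethanol and 3.2 g iohexol in minimal water. Titrate to pH 7-8 with HCl and top up to 10 mL. The extra solutes restore the refractive index to 1.47-1.48.
3. Gently agitate washed organoids in at least triple their volume at 37 °C, allowing six hours for penetration.
4. Check spares first, because the evidence comes mostly from dyes and human brain. Image the same superficial cells in buffer and then in one candidate medium without changing settings. Compare the fractions of background-subtracted signal retained, and take the brightest medium that also reveals the far side.
5. Mount in the soaking solution and image straight away. Store in PBS afterwards, since prolonged immersion costs signal.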